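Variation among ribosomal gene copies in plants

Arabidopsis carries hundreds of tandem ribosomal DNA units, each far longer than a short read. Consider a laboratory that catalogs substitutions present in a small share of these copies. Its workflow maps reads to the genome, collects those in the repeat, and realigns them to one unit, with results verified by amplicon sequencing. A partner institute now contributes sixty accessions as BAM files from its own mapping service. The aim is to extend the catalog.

Ordinarily one would extract straight from these files, but that inherits the partner's division of reads between the repeat and similar sequences. Later realignment neither recovers missing reads nor excludes impostors, which mimic variants. Even supposedly equivalent aligners may divide reads differently.

First group each complete BAM by read name, convert it to paired FASTQ, and remap to the whole genome with the validated aligner, version, options, and reference. Then extract. The effect's size in plants is uncertain, so skip remapping only if a subset processed both ways yields matching calls.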